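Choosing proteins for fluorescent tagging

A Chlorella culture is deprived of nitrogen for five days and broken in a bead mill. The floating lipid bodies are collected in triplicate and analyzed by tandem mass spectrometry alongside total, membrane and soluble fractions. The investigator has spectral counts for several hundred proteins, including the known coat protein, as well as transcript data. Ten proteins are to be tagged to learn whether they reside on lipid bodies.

Let high abundance qualify a protein by itself. In crude material, a true coat protein may show no enrichment over any control, possibly because contaminants dilute it while shed coat enters the controls. Its ratio should therefore neither set a cutoff nor condemn the preparation. Check instead that it is abundant and that staining shows intact droplets.

Retain proteins with at least two peptides and detection in every lipid body replicate. Divide each count by protein length, normalize to the sample's sum of these quotients, and average the replicates. Calculate enrichment against each control separately, flagging absences.

Admit anything in the top 10% by abundance, enriched over tenfold against any control, exclusive to lipid bodies, induced over fivefold, or homologous to lipid-related proteins. Remove obvious contaminants and fill most slots in order of abundance. Break near ties by enrichment against all controls, but include a few abundant, unenriched proteins. Neither induction nor a predicted hydrophobic anchor should override this order.

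These cutoffs rest on thin evidence. Test each fusion against a neutral lipid stain, and expect only a minority to colocalize.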